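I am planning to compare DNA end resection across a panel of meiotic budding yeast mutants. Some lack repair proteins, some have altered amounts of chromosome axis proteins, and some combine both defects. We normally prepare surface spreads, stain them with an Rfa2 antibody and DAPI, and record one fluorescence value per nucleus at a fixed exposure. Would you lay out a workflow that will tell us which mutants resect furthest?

The most important change is to split that single value into chromosomal signal and everything else. Spreads can contain large RPA clumps in regions with little DNA stain. They occur in cells unable to resect, and in dmc1Δ rad51Δ strains they become more frequent with less Red1. A ranking by total fluorescence could therefore partly be a ranking by clumping.

1. Prepare a rad50S version of each axis genotype and stain it alongside. It makes breaks without resecting them. Premeiotic or break-free cells could miss aggregates that depend on meiosis or breakage.
2. Add a Zip1 stain and select positive nuclei. Monitor spindle separation and harvest before prophase ends, because strains with little Red1 can escape arrest.
3. Make two regions per nucleus: the entire spread and the chromatin alone. Do not fill or dilate the latter, as that brings the clumps back.
4. Define clumps by large area and weak DAPI, using the rad50S images, then apply those limits blind. A brightness limit could discard real, long tracks.
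5. Score at least 100 nuclei per strain and report the proportion with clumps.
6. Quantify foci and tracks on the remaining chromatin as summed intensity − (retained area × background per pixel). Include nuclei with clumps, or you will select different cells from each mutant.
7. Divide clump intensity by whole-spread intensity, both background-subtracted. This contamination has no established typical value.
8. Confirm that corrected rad50S values lie near baseline and that your ranking withstands reasonable changes to the limits. If either check fails, draw no resection conclusion from the images.

The masking is a precaution that has not been validated as an assay, so settle tract length with a hotspot Southern blot. Resection smears break fragments downward, while longer tracts destroy restriction sites and yield bands above the parental fragment. Report those bands as a fraction of lane signal, less the time-zero fraction, and quantify break formation separately.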